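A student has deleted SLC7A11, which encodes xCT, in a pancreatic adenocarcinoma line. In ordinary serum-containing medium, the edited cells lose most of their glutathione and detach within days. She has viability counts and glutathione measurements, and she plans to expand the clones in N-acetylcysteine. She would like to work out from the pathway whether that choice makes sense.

Glutathione synthesis requires both cysteine and GCLC, so losing either produces low readings. Without GCLC, extra cysteine cannot restore synthesis, death is largely apoptotic, and cloning calls for fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol.

Her deletion instead removes cystine import and leaves the enzymes intact. Cysteine runs short, lipid peroxides build up, and ferroptosis follows. Supplying cysteine by another route should therefore rescue the cells, so she should proceed with 1 mM N-acetylcysteine. Because findings differ among labs, she should compare colony formation with and without it.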